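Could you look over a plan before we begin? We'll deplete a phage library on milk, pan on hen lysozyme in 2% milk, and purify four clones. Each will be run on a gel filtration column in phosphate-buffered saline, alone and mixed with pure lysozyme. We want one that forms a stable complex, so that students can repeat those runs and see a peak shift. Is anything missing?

Depleting on a protein mixture always makes me ask whether it contains a relative of the target, because binders to that relative can survive. Milk does contain one, α-lactalbumin, and some clones selected your way can bind it as tightly as lysozyme. Yours might too.

For that to mislead you, though, either the relative must be in the sample or you must be claiming selectivity. Your column will see only purified binder, pure lysozyme and buffer, and your question is whether those two proteins associate. A clone that could also bind α-lactalbumin still makes a real lysozyme complex, and one that binds only milk will simply give no shift.

Go ahead as planned, and choose the clone whose complex separates most clearly from the free proteins.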